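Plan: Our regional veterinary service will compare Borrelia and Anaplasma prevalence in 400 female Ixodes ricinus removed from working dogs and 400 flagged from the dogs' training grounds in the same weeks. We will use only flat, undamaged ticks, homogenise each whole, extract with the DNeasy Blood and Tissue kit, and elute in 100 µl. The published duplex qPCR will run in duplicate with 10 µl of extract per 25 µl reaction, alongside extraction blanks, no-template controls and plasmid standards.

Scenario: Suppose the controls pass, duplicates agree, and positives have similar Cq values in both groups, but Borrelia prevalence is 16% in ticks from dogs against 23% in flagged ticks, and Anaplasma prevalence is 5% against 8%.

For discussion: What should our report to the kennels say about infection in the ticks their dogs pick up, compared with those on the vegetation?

Both pathogens are about a third less common in the ticks from dogs, which makes us look for a shared cause. The Borrelia gap, 64 positives against 92, is seven percentage points, with a confidence interval of roughly two to twelve before allowing for clustering by dog or site. The Anaplasma gap, 20 against 32, could well be chance.

Matching species, sex, stage and weeks removes several easy explanations. Dogs may collect ticks at home or along edges we did not flag, so the groups could come from different patches of habitat. Antibodies from Borrelia vaccination could act in a feeding tick, but would not explain Anaplasma, and flat ticks have had little exposure.

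Only one group has been on a dog, however, and a flat tick may still carry traces of blood, skin or coat products. Our extract makes up 40% of the reaction, so any inhibitor surviving the column has a good chance to act. Blanks and plasmid standards contain no tick material and cannot test this, while duplicates would share the same inhibition. Using flat ticks and column purification makes heavy blood carryover unlikely, and similar Cq values argue against a general loss of sensitivity. Those values come only from ticks that amplified, though. If some extracts failed outright, we could lose both pathogens in similar proportions while the remaining positives looked normal, though results differ between laboratories on whether flat ticks from hosts cause such failures. We think that is less likely than a real sampling difference, but nothing in the plan excludes it.

We can settle this cheaply, since about 80 µl of each extract remains. Before reporting, we should spike negative extracts from both groups with a small, known amount of target at the same extract volume, and retest any inhibited ones after dilution.

If the spikes amplify equally, our report should say that about one in six flat female ticks from dogs carried Borrelia DNA and one in twenty carried Anaplasma DNA. Borrelia was moderately less frequent than on the flagged vegetation, for reasons this study cannot identify, and the Anaplasma comparison was inconclusive. We can say confidently that the dogs pick up ticks carrying both, so the kennels have no reason to relax tick control.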